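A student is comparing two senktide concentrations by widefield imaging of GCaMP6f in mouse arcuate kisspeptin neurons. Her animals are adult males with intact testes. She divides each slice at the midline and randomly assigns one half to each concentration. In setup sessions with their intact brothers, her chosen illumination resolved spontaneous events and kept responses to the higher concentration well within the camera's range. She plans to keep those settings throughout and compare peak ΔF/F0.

**Question 1. When can a single illumination setting fail in these neurons?**

It can fail when intact and gonadectomized animals are compared. Gonadectomy can increase resting fluorescence severalfold, even when indicator protein seems similar and baseline events are no more frequent. Light chosen for intact slices may then saturate the camera during stimulation of the brighter group, so both groups need piloting.

**Question 2. Does that concern apply to her comparison?**

It does not, because all her males have their testes and each animal supplies both conditions. The two sets of tissue share a hormonal state and differ only once the drug arrives. Her setup sessions already covered the same kind of tissue at the stronger concentration.

**Question 3. How should she proceed?**

She should follow her plan, with the same illumination, exposure and gain for every recording. After subtracting background, she takes each cell's event-free fluorescence before the drug as F0 and calculates (peak F − F0)/F0. She then compares concentrations, accounting for paired slice halves and for cells coming from the same mouse.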